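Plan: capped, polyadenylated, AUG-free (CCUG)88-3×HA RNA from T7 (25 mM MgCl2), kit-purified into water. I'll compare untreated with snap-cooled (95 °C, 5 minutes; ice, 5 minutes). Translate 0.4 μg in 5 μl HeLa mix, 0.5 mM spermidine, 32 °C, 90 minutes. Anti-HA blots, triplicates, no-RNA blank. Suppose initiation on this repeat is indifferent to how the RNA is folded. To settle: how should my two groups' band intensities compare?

A misleading result would be a weaker snap-cooled band attributed to unfolding when heating had actually broken the RNA. Neither the blank nor the triplicates would reveal this, and one cut between cap and tag could prevent that molecule from giving a signal.

Rapid cleavage at 95 °C, however, mainly requires divalent metal or alkaline conditions. The 25 mM magnesium would be destructive if still present, but purification removes nearly all of it, and the translation mix's magnesium and spermidine arrive after cooling. In clean water, a rough cleavage rate of one in 100,000 per bond per minute would damage only a few percent of a roughly 600-nucleotide transcript in five minutes. A convincing drop on a blot would need about ten times that damage, which is unlikely without substantial carryover. Running both preparations on a denaturing gel would confirm their integrity.

If initiation is indifferent to folding, the untreated and snap-cooled groups should give about equal anti-HA band intensities, within ordinary blot variation, with no corresponding band in the no-RNA blank.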